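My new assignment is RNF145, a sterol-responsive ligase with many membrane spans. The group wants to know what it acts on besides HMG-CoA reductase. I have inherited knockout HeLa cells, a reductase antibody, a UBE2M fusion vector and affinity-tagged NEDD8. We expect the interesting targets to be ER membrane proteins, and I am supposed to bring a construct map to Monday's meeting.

A protein will enter my dataset when charged UBE2M gets close enough to put NEDD8 on one of its exposed lysines. That chemistry happens on the cytosolic side, so a soluble fusion could label an ER resident. Meanwhile, a fusion with every helix intact might be made perfectly well and label next to nothing.

I will therefore bring three maps, all lacking the RING: the smallest plausible binding segment of the cytosolic tail, a longer tail fragment, and the otherwise complete protein. I must resist discarding pieces that seem only to contact ubiquitination machinery, since AMFR's ubiquitin-binding CUE domain is enough to direct labeling.

Each goes into the knockout cells with tagged NEDD8, with unfused RNF145 for reference. After checking expression, I will ask whether bulk conjugates increase and whether the reductase is modified under sterol treatment. Only two yeses earn a proteomics run.

I am extrapolating from a single ligase, and RNF145 may recognize targets within the bilayer, where tail fragments would miss them. The blots will have to pick the winner.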